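Dear colleague,

It takes three chains of the blood protein ANGPTL3, joined together, to inhibit endothelial lipase. Serum seems to carry mostly lone, inactive chains, which a standard antibody assay counts as well. A healthy signal can thus conceal very little inhibitor. Any measurement that accepts extra contributors can make something scarce look plentiful.

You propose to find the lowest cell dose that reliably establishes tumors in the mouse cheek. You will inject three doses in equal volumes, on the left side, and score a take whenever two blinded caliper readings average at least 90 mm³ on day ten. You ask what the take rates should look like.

Your score likewise accepts more than its target. The tumor corresponds to the assembled inhibitor, and the surrounding muscle to the lone chains. Expect inflated take rates, especially at the lowest dose, which could lead you to adopt an inoculum that often fails.

Cheeks reading around 100 mm³ by calipers often hold almost no tumor, and your second reading will enclose the same muscle. Score takes by CT instead, with automated comparison of the two sides. Measure tumor-free mice blind, and set the threshold above their imaging floor. If you cannot image, randomize the doses on implantation day and compare time to a large volume, making no use of small readings or ratios built on them.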